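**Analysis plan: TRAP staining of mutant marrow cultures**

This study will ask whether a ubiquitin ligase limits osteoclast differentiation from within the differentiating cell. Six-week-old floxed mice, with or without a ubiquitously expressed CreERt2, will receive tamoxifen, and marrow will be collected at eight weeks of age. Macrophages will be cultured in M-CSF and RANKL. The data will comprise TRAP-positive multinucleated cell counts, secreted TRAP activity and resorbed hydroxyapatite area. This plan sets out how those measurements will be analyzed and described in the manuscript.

**Required comparison.** The main conclusion will depend on two cohorts: the dosed mice above, and tamoxifen-naive mice of both genotypes whose cells undergo deletion after isolation. The first is insufficient alone, because an osteoclast increase following body-wide deletion can be absent when the deletion is made in macrophages.

**Preparation.** Marrow will spend days 0–3 on non-treated dishes and days 3–6 in six-well plates. The medium throughout will be alpha-MEM with 30 ng/mL M-CSF, 15% fetal bovine serum, 1x GlutaMAX and 1x penicillin-streptomycin. Each naive preparation will be split to receive 300 nM 4-hydroxytamoxifen or vehicle on days 6–9, followed by fresh medium on days 9–12. Genomic qPCR must confirm deletion before outcomes are interpreted.

**Measurement.** Both cohorts will be seeded in 96-well plates at 2,000 cells per well, with or without 50 ng/mL RANKL, and fed every three days. Resorption will be read seven days after seeding, and both TRAP endpoints at twelve days. Scorers will be blind to group.

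**Estimation.** Cell count will be the primary endpoint, with wells averaged to one value per mouse and treatment. In each cohort, we will estimate the difference between treated Cre-positive and treated Cre-negative cultures, with a 95% confidence interval. Vehicle wells will show whether the naive genotypes differ without induction.

**Reporting.** The manuscript's wording will follow these rules.

1. If both cohorts show the increase, we will write that the results support a cell-intrinsic role for the ligase.
2. If only the dosed cohort shows it, we will write that no role was detected from the macrophage stage onward. That outcome would not locate the effect in another lineage, and we will pursue it with mixed marrow chimeras or an early-acting, lineage-restricted Cre.
3. If the naive cohort is unavailable or deletion in culture fails, we will leave cell autonomy open and report any difference under the heading "Ligase-deficient marrow has altered osteoclast-forming capacity."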